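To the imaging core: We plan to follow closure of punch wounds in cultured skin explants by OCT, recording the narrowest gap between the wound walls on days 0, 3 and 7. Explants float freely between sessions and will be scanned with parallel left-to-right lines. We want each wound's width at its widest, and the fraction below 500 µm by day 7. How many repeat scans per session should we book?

Before counting repeats, consider that they would all cross the wound in the same direction. Averaging reduces random noise, but it cannot recover a long axis that no section follows. Closer line spacing helps to find the center and leaves the direction problem untouched.

Skin wounds can become oval, and your explants can rotate between sessions. We therefore suspect that you would underestimate widths and count too many wounds as below 500 µm. A turn in the dish could even look like healing.

This is established for macular holes in the retina. Their diameter is the narrowest gap within the widest meridian, which usually lies off-horizontal, so horizontal scans read low and holes just under a cutoff often belong above it. The size of any such error in your explants is unknown.

Please book a pilot first. At each time point, we would take your parallel scan and about 24 radial sections centered on the wound, then measure the narrowest gap in the widest section. If the wounds stay round and the methods agree, keep your scan. If not, use the radial pattern throughout, and set the number of repeats from the scatter between repeated radial scans.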